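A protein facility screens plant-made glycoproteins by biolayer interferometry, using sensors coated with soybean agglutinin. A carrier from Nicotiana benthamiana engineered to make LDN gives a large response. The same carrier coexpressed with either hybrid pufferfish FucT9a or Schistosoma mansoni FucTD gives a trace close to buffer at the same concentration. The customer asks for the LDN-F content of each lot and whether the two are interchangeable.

Question 1. Do the matching traces establish matching compositions?

They do not. Like a lectin blot, the sensor detects accessible GalNAc, so a flat trace suggests that little unfucosylated LDN is exposed. GalNAc could be masked by fucose or absent altogether. Expect FucTD to yield mostly LDN-F without detectable fucosylated terminal GlcNAc. Expect FucT9a to yield less LDN-F, substantial fucosylated terminal GlcNAc and some truncated glycans. Converting lost response into yield would especially flatter the FucT9a lot.

Question 2. How should the facility identify the products?

It should first run an anti-LDN-F blot that includes the carrier made without added fucosyltransferase. Faint staining in a lectin-negative lot points toward side products, but staining cannot supply proportions.

Next it should release glycans with PNGase A, label them with anthranilic acid, and acquire negative-mode spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. This strips unfucosylated antennae and leaves both fucosylated products.

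Peaks fall near m/z 1030 + 203 × antennary HexNAc residues + 146 × fucoses + 132 × xyloses. With core xylose and fucose, single LDN-F is at 1860, and fucosylated GlcNAc is one GalNAc lower, at 1657. A signal at 1714 may represent LDN, two terminal GlcNAcs, or LDN-F lacking core fucose. Only the last should withstand the enzymes.

Question 3. What should the customer receive?

The report should give each product's intensity divided by total glycan intensity after digestion, once the control is shown to digest fully and the lots rank as they do on the blot. Fucosylated GlcNAc needs a separate entry, with a warning that it could contribute to binding by fucose-recognizing receptors. Without spectra, no ratio should appear. The shares are semiquantitative, and the expected enzyme difference rests on one carrier in one host, so any new enzyme, carrier or host calls for fresh measurement.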